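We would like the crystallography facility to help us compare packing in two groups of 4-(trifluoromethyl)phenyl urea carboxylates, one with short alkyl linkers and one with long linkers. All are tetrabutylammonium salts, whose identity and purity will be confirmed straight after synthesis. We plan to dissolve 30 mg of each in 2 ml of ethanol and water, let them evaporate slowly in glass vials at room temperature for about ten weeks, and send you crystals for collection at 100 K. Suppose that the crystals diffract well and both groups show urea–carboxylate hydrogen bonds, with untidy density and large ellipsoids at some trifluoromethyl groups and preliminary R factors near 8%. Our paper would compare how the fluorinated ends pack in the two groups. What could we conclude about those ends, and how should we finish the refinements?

What would I suspect first? Rotational disorder is very common in trifluoromethyl groups, even at 100 K, and could explain both the ellipsoids and the R factors. Poor crystals seem unlikely given the good diffraction, and twinning would not usually single out these ends.

Do I know that every end is still trifluoromethyl? Only before crystallisation. The salts then spend ten weeks in aqueous ethanol with a basic carboxylate. Deprotonating a nitrogen para to trifluoromethyl can promote fluoride loss, leading eventually to an acid or ethyl ester. These conditions are mild, so I consider that a modest risk, but the initial analysis cannot exclude it.

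Wouldn't the hydrogen bonds reveal a change? They argue against urea cleavage or cyclisation in the crystals, but could persist with an altered far end. A carboxyl group sharing a site with trifluoromethyl could also give untidy density.

Could refinement distinguish them? Not reliably at partial occupancy. Oxygen and fluorine scatter similarly, and a restrained, split fluorine model could lower R while hiding the wrong composition. You might then attribute a chemical difference to linker-dependent packing.

How would I finish, then? I would first redissolve crystals from each batch sent for diffraction and record proton and fluorine NMR spectra, comparing them with the fresh material. The proton spectrum matters because a defluorinated product would be invisible in the fluorine one. If the salts are intact, model the affected groups over two or more orientations, with sensible distance and displacement restraints and occupancies summing to one, until the difference map is essentially featureless. If they have changed, regrow them quickly from dry solvent.

What could you conclude? I expect, with reasonable confidence, ordinary disorder. Once composition is confirmed, you can compare how the ends cluster or form layers, although individual fluorine contact distances at disordered sites will remain uncertain.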